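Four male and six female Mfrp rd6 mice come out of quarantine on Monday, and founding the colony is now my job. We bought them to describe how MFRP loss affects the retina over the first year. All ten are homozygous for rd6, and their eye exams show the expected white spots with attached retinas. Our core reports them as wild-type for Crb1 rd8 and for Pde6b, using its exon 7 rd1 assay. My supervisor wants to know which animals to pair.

The core's "wild-type for Pde6b" rests on exon 7 alone. It says nothing about rd10 in exon 13, an allele that has turned up in commercially sourced rd6 mice. Attached retinas don't settle it either, since carriers have those too. If I unknowingly pair two carriers, roughly one pup in four will have lost its outer nuclear layer at six weeks, and we would blame MFRP.

I'll send all ten DNAs back for a separate exon 13 PCR and Sanger read of c.1678C>T (p.R560C). I want a lone C peak on the coding strand. A mixed C/T peak identifies a carrier, and a lone T identifies a homozygote. My answer to my supervisor is to pair only the C-only mice. If that leaves too few, I'll order and test replacements, or cross carriers to noncarriers and keep the clean rd6 homozygotes.

I'll also book OCT for the first litters at four and six weeks, looking for detached or very thin retinas that would betray something we haven't typed. The warning comes from just one colony, so our ten may well be clean. The traces will tell me.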